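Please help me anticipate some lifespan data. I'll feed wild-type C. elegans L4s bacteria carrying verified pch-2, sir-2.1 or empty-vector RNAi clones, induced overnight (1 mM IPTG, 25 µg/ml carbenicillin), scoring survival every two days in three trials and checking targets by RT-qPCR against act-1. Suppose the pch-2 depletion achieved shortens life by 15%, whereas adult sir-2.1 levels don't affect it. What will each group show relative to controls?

One way these groups could mislead you is if either clone also silenced the other gene. That generally needs stretches of near-identical sequence, around 20 nucleotides at the very least and usually much more for strong silencing. However, pch-2 encodes an AAA+ ATPase and sir-2.1 an unrelated deacetylase, so this is unlikely with verified clones. The sir-2.1 clone would need to deplete pch-2 substantially to shorten life, which your RT-qPCR would reveal. Conversely, lowering sir-2.1 would have no lifespan effect under your assumption.

Timing and supply also look adequate. Your IPTG and carbenicillin concentrations are standard, and knockdown develops over roughly one to two days, against an adult life of nearly three weeks. Progeny could exhaust a lawn within days, but routine transfers to fresh induced plates prevent that and maintain dsRNA delivery. Scoring every two days adds about a day of uncertainty per death, which affects all groups alike and won't conceal a three-day shift in the mean.

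I'd therefore expect the pch-2 survival curve to shift earlier, with mean lifespan about 85% of the empty-vector value. As a rough guide at 20 °C, that is 17 days against 20. The sir-2.1 curve should overlap the control curve despite successful knockdown. RT-qPCR normalised to act-1 should show each target reduced in its own RNAi group, with the other transcript probably near control levels. Place the primers outside the cloned fragments so that ingested dsRNA isn't counted as transcript.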